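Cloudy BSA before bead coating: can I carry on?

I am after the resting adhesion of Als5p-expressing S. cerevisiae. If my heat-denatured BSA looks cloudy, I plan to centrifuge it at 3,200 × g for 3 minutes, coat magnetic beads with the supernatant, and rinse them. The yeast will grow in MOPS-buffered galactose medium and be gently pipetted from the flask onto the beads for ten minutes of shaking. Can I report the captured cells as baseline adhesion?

Marking this result as inflated just because the protocol contains a centrifuge would throw away a good baseline. You can report it as planned.

The inflation occurs when the yeast themselves are pelleted before the assay. Spinning Als5p-expressing S. cerevisiae once and gently resuspending them makes their initial adhesion and aggregation about 1.7 times as high. That might reflect adhesins clustering under shear, or cells being packed into clumps that survive resuspension.

Both explanations require cells in the centrifuge tube, and yours holds only a protein solution. The spin is over before the beads are even coated. Your yeast go from flask to beads in the buffered medium they grew in, so they are never packed together or resuspended from a pellet. That is exactly how a resting sample should reach the assay, and there is no correction factor to apply.

Clarify the BSA, coat and rinse the beads, run your ten-minute incubation, and report the captured cells as baseline adhesion.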